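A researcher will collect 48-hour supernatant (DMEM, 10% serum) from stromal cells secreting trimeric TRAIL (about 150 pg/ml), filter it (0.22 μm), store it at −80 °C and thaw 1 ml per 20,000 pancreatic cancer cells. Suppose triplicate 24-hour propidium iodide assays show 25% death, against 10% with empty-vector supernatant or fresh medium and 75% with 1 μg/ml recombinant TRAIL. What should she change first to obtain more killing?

She should first raise the TRAIL concentration, ideally by a hundredfold or more, through stronger expression combined with concentration of the supernatant.

At 150 pg/ml, her cells receive roughly 7,000 times less TRAIL than the positive control provides. The 75% death with recombinant protein shows that most of them can respond within 24 hours. The rise from 10% to 25%, absent with empty-vector supernatant, indicates that the secreted protein is active but scarce.

Filtration and freezing could cost some activity, but serum protects dilute proteins against adsorption and a single thaw. Even recovering a twofold loss would barely narrow a gap of several thousandfold, so changing the handling would gain little.

In practice, she can select higher-producing cells, collect in a smaller volume of low-serum medium and concentrate with a 10 kDa centrifugal filter, treating the empty-vector medium identically. She should then measure TRAIL by ELISA and titrate it alongside the recombinant protein, since strong killing may require much less than 1 μg/ml.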